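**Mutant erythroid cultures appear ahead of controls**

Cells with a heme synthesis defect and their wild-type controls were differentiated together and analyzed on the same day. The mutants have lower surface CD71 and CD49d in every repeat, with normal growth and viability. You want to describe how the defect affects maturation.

Stage May-Grünwald-Giemsa cytospins before stating a direction, scoring blind by cell size and nuclear condensation. Under heme deficiency and iron loading, both markers can decrease even though cells are less mature. Neither their agreement nor further repeats can exclude a shared bias.

Next, bypass the defect where possible (1 mM 5-aminolevulinic acid for ALAS2 deficiency) and restage. Recovery of heme and late forms supports a heme-dependent maturation defect. Downstream, replace marker sorting with an earlier wild-type harvest that looks no more mature than the mutant. Reversal is not established for every model, so report what your slides show.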